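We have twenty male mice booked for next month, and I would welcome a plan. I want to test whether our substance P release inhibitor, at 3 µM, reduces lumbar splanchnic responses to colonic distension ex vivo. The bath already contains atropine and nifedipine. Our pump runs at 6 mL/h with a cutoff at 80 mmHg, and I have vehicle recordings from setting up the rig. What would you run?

Ordinarily you would keep those pump settings, yet that ramp is probably over before much substance P is released, hiding your inhibitor's effect.

Slow to 1 mL/h. After two stable 40 mmHg ramps, give each colon inhibitor, vehicle or 10 µM aprepitant, maintained through one roughly ten-minute climb to 120 mmHg. Compare curves of 100 × (firing − rest) / (peak increase in the second mild ramp). Expect an effective inhibitor to remove about a third. This approach is not widely validated, so trust a negative only if aprepitant works.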